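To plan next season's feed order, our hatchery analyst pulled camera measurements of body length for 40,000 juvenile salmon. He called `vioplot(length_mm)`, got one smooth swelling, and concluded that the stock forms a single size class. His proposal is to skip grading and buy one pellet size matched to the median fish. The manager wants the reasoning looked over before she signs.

The weak link is the step from one swelling to one size class. If there are two classes, the median may fall between them and the pellet may suit neither. Default `vioplot` can smooth over the valley between equal groups roughly two and a half within-group standard deviations apart, and measuring a great many fish does not protect against that.

Before ordering, apply Hartigan's test to the unrounded lengths with `diptest::dip.test(length_mm)`. Let a small p-value overrule the violin. Next, draw `DataVisualizations::MDplot` beside ggplot2's `geom_violin`, looking for peaks they share and ignoring little ripples. Finally, overlay a Gaussian centred on the median with standard deviation IQR/1.349. Shoulders or a flat top hint at a mixture, although they cannot prove one.

Two supported peaks would be a reason to cost out grading and two feeds. Otherwise, record "no evidence of multimodality", name the test and plot, and simulate stocks of 40,000 to learn what gap you could have detected. Include uneven classes, since the rough figure above applies to equal Gaussian groups.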